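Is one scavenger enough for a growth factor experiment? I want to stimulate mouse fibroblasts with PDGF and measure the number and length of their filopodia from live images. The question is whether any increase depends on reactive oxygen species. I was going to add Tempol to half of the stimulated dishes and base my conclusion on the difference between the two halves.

Run catalase alongside it, because an antioxidant can fail to inhibit a response that does need ROS. The known example is U2OS cells deprived of glucose and serum. Their filopodia depend on H₂O₂ and are strongly suppressed by catalase, yet propyl gallate makes them more numerous. One possible reason is that it mimics superoxide dismutase and supplies extra peroxide. Tempol is a dismutase mimic, but the enhancement has not been established for Tempol, fibroblasts, or PDGF.

Set up four groups: unstimulated cells, PDGF with vehicle, PDGF with Tempol, and PDGF with catalase in the medium. Keep number and length as separate measurements, since one can move without the other. Then compare each inhibitor group with the stimulated vehicle group.

Should neither reagent reduce the response, make sure the catalase can block the effect of H₂O₂ you add yourself, and then investigate ROS inside the cells before ruling them out. Should both reduce it, keep Tempol. Should only catalase reduce it, retire Tempol from this test and continue with catalase.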